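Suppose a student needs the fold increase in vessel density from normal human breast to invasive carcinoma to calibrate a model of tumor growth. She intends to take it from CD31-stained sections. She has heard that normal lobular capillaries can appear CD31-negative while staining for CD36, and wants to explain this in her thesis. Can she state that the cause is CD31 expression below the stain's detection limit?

She can call that the likely cause, while allowing that pericytes may supply some CD36-only signal. She can say outright that lobular capillaries can show CD36 without detectable CD31, whereas invasive carcinoma vessels carry CD31. Missing the former would inflate her model's input.

Since findings vary among laboratories, she should co-stain a few sections for both markers and laminin, accepting sheathed structures with a lumen, single-file red cells or continuity with CD31-positive vessels. If CD31 finds nearly all, she should keep it. Otherwise, she should try counting validated vessels with either marker before calibrating.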